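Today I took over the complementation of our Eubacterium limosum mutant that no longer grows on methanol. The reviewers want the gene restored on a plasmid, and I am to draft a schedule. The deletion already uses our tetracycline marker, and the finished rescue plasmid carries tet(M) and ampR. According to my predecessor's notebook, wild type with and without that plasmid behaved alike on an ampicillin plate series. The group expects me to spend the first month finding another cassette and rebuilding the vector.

I should put a carbenicillin titration first on the schedule, because the existing plasmid may do the job. The notebook rules out only ampicillin on agar at the doses tried. In this organism, the same β-lactamase can still give protection against carbenicillin on plates and against low ampicillin doses in liquid.

After checking that ampR is driven strongly, I'll grow the wild-type carrier under tetracycline and compare it with plasmid-free cells on split plates. Most of my agar will go to 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin. The habitual 100 would probably stop both strains, and coarse dilutions could straddle the whole window. I expect to end up near 20–25, though that guidance is tentative.

The methanol experiment runs in liquid, so each drug also needs its own series in that medium, from 0.5 to 50 µg/ml.

Once I have doses that permit only carriers, I'll transform the mutant, include a mock transformation and verify the colonies. The month of cloning stays on the schedule as a fallback.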